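A treatment can change the making of a signal independently of the process being followed.

Ecologists track decomposition by the carbon dioxide released from soil organic matter. Added sugar can lower that release while ammonium production climbs, possibly because microbes burn the sugar but keep dismantling organic matter for nitrogen.

Microbiologists track promoter activity through the enzyme β-galactosidase. Oxidants can make a strong response look feeble, probably by harming the enzyme or its synthesis. In both cases, less signal needn't mean less of the process.

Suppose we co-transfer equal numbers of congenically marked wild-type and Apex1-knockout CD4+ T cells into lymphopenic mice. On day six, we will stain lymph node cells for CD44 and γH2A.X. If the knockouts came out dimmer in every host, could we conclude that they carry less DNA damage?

Here too, treated cells must generate the readout, so hindering them could hide damage. Deletion corresponds to the sugar or oxidant, and γH2A.X to the gas or enzyme. Abasic sites leave the backbone whole until cut, and losing Apex1 probably reduces both cutting and cycling. Failed repair could pass for protection.

Healthy dividing T cells stain strongly, while knockouts can stain weakly amid accumulating lesions and apoptosis. Results differ among labs, so check:

1. Read γH2A.X as replication and repair signalling, expecting wild type above knockout.
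2. Add a division dye, and sort by genotype and division on days four to five.
3. Quantify abasic sites with an aldehyde-reactive probe, and stain for cleaved caspase-3.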